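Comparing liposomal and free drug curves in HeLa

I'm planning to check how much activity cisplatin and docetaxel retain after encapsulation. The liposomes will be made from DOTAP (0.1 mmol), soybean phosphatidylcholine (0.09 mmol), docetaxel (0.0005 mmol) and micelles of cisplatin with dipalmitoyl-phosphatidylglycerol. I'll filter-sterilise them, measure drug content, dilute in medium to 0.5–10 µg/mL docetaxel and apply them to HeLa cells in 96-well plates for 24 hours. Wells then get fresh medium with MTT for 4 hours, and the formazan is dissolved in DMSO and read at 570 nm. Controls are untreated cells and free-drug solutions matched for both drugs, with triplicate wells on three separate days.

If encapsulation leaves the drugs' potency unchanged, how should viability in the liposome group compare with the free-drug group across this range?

Consider what reaches a HeLa cell along with the drug. Your recipe contains about 70 mg DOTAP and 0.4 mg docetaxel, so 0.5–10 µg/mL docetaxel brings roughly 85–1,700 µg/mL DOTAP, and more if filtration preferentially removes drug. Cationic lipid commonly starts harming cells at tens of µg/mL.

Within minutes, these liposomes bind the cell surface. Over the following hours they are internalised and disturb plasma, endosomal and mitochondrial membranes. Injured cells round up, leak and detach, then leave with the medium change. Serum and the anionic phosphatidylglycerol will soften this, but rescuing the upper doses would require neutralising most of up to 2.5 mM DOTAP, which I wouldn't assume.

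A cell given free drug has a slower day. Even your lowest docetaxel dose, about 0.6 µM, largely saturates mitotic arrest, but the cell must first reach mitosis, and many arrested cells still reduce MTT at 24 hours. Cisplatin adds killing according to its unstated dose, though that also takes time. The free-drug curve will probably be shallow, leaving room for lipid toxicity to show.

Even with unchanged drug potency, I expect lower viability with liposomes, with the gap widening as dose rises and the top wells probably near background. That would not demonstrate retained or improved activity. Add drug-free liposomes, including the phosphatidylglycerol, matched for lipid at every dilution. Then compare the formulations where that blank is harmless, probably around 0.1–30 nM docetaxel over 48–72 hours, or increase drug loading substantially.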